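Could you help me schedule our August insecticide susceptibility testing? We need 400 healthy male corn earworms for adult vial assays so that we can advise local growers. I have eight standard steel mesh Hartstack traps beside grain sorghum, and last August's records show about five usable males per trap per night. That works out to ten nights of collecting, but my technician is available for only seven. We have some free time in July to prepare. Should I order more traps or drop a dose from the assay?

Before doing either, make your traps brighter. Your calculation treats five males a night as fixed, but bare steel mesh tends to catch fewer than it could. Males following pheromone apparently also use a trap's brightness against the foliage to locate it, and gray metal offers little contrast.

1. In July, wrap four traps in white cheesecloth, covering the outside of both cone and collector. Yellow is a good substitute, whereas black, gray and green are poor choices.
2. Secure the collector's cloth separately so that you can lift it off. Leave the entrance and funnel unobstructed, and match the weave and layering across traps.
3. Center an identical lure in all eight entrances. Mount them clear of leaves at a common height. About 1 to 1.5 meters is customary.
4. Form four blocks, each with one wrapped and one bare trap, and exchange their positions every night for an even number of nights.
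5. Calculate each trap's share as its catch divided by that night's block total, which allows for changes in moth abundance. Examine the raw counts too.
6. Record how many males survive in good enough condition to assay, since that is the yield you need.
7. If wrapping helps, wrap all eight for August and replace any cloth that darkens.

Then calculate nights needed as 400 divided by the product of trap number and usable males per trap per night. Seven nights with bare traps would supply about 280, so you need a little over 40 percent more.

That is near the low end of what wrapping tends to add. Severalfold gains are possible, but the evidence is limited and nobody knows why the benefit varies. An advantage over a neighboring bare trap may also change once every trap is wrapped. Keep all your doses, and borrow and wrap extra traps if your July figures leave little margin.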